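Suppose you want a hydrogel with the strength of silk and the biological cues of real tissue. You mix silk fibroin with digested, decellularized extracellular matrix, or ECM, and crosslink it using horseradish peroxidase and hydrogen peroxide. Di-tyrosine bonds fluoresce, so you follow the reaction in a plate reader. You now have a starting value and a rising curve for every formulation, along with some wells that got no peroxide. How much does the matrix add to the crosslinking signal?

A quick answer may shortchange the matrix, because subtracting the starting value assumes the background stays put. Once enzyme and peroxide are both present, ECM can dim for roughly ten minutes, and more peroxide dims it further. Your peroxide-free wells never undergo that reaction. And in a blend, bright silk can hide the loss completely.

So give ECM its own wells, at each concentration, with both reagents at the usual doses. Read at least every five minutes. Find when the averaged trace bottoms out, zero those wells there, and count only the subsequent gain. Write down the drop separately. You cannot resolve crosslinking during it.

Zero silk and blends at the start. Then lay each blend beside the silk gain plus the ECM gain. They need not match! An excess could mean that silk bonds to the matrix or that it softens the dimming, and fluorescence cannot tell you which. If adding the drop to the blend's plateau changes your verdict, call it unresolved.

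The evidence here is narrow, so time the dip in your own material.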